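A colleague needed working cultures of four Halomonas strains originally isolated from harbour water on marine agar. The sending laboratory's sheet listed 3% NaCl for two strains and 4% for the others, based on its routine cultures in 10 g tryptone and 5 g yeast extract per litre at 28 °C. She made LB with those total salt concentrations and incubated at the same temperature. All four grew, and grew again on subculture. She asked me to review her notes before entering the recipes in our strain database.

Her recipes can go in as written. The thing I checked was which medium the salt figures came from, because a Halomonas strain's salt requirement depends on the base medium. A concentration that works in Marine Broth can be too low in LB, and the resulting failure is easily mistaken for a missing mineral. Had she been working from Marine Broth figures, I would have suggested starting with LB at 8% NaCl, with 2% as the fallback, before trying any supplement.

Here, however, the sheet describes cultures in 10 g tryptone and 5 g yeast extract per litre, which is the LB base. The strains had already made the move from marine medium before they reached us. Copying the listed concentrations was therefore right, and her subcultures confirm that they work in our hands.

She should keep using 30 g total NaCl per litre for the first pair and 40 g for the second, counting any salt in premixed powder. Each entry should state the medium and NaCl concentration together. No further screening is needed.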